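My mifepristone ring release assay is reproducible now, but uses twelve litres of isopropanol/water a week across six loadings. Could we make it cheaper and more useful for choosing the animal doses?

Yes. I'd test fewer loadings in smaller volumes and anchor the results to a small animal pilot. Mifepristone may saturate the scant vaginal fluid, so loadings that differ in isopropanol/water could deliver the same dose.

1. Keep the lowest, middle and highest loadings, in triplicate, which halves solvent use if replication is unchanged. For a matrix containing suspended drug, sink release scales roughly with the square root of loading, but animal doses may not.
2. Use quarter segments with sealed ends in a quarter of the volume, bringing you to about 1.5 litres weekly. Check them once against whole rings, and keep concentrations below a third of saturation, ideally a tenth.
3. Try an aqueous buffer with 0.5% to 1% sodium dodecyl sulphate at 37°C and 60 rpm, changed daily. Measure solubility first and match your species' vaginal pH, often near neutral, because mifepristone dissolves much better in acid. If volumes become impractical, keep the smaller isopropanol assay. Run once without surfactant too. Overlapping curves warn of a ceiling, though a vessel can saturate when an animal doesn't.
4. Pilot those loadings in three or four animals each for the intended duration, measuring plasma levels and residual drug against unworn controls. Choose doses from exposure and milligrams lost per day. Fit a separate in vitro to in vivo slowing factor for each loading, since a shared one would hide a ceiling, and only interpolate.

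If all three loadings deliver similar amounts in animals, solubility is probably limiting, so vary the dose through surface area instead. Keep your existing method for occasional batch checks, where its reproducibility is valuable.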